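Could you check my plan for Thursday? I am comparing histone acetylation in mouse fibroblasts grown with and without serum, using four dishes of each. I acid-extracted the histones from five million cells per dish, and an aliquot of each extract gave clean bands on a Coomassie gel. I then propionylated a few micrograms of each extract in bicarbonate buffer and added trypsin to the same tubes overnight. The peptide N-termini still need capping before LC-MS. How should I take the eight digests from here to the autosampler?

Use the ordinary phenyl isocyanate (PIC) recipe of 1% stock for 60 minutes. That recipe under-labels peptides extracted from gel pieces, which call for 5% stock and 90 minutes. Your gel only served to inspect an aliquot. The histones you will measure were digested in solution, and there is no evidence that such clean digests need stronger conditions.

1. Concentrate each digest to below 3 µl and bring it to 9 µl with water. Keep formic acid out, because it impairs labeling.
2. Add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
3. Just before use, mix 1 µl of PIC with 99 µl of acetonitrile. Work in a fume hood, since PIC is toxic by inhalation.
4. Add 3 µl of this stock to each tube, giving about 21 mM PIC. Incubate all eight tubes together for 60 minutes at 37 °C.
5. Acidify with 8 µl of 1% trifluoroacetic acid. Dilute the acetonitrile so that the peptides will bind the desalting tip, and then desalt.
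6. Start with a 50-minute gradient of 10–45% solvent B, where B is 80% acetonitrile with 0.1% formic acid. This allows for the greater hydrophobicity of labeled peptides.

As a routine check, take a spare portion of digest through these steps first. Search its spectra with N-terminal PIC (+119.0371 Da) as a variable modification, because a fixed setting would conceal any failures. For several abundant peptides, divide the labeled peak area by the sum of the labeled and unlabeled areas. Treat the result as a comparative index, since the forms ionize differently and short unlabeled peptides can be missed.

Should much unlabeled signal appear, look first at pH and reagent freshness. Otherwise, go ahead with your comparison of the fed and starved cultures.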